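How far does an inhibitor's action extend? Atirmociclib blocks the cell-cycle enzyme CDK4 and lowers proteins associated with proliferation. At high doses several rebound, probably because the drug reaches related enzymes and arrests cells at a later stage, when those proteins are plentiful.

Streptomycin stops chloroplasts making proteins, but treated leaves are also slow to clear a light-protective pigment, whose processing enzyme is made elsewhere. The link appears indirect. By different routes, both treatments produce effects that their stated targets would not lead one to expect.

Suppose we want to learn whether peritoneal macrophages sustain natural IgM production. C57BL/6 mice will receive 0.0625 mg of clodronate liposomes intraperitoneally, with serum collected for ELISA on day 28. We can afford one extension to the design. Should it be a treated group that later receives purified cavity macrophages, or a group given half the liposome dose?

The attribution depends on one agent acting in one place. If it acts in several, their contributions merge, and changing its dose may simply move them together. The counterparts of the related enzymes here are macrophages in the liver and omentum. Should either support IgM production, a fall would exaggerate the cavity's importance.

Dose reduction can restore a kinase inhibitor's selectivity, but no liver-sparing dose is established here. Although 0.0625 mg removes cavity residents without overt neutrophilia, it destroys most Kupffer cells within 24 hours and appears to deplete the omentum partly. TIM4-negative cells then replenish the liver.

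Choose the transfer. Give 100,000–200,000 congenic cells on day eight, look for restored IgM, and locate the donors, which also enter the omentum. Compare totals and TIM4-positive fractions in lavage, liver and omentum on days one, eight and 28.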